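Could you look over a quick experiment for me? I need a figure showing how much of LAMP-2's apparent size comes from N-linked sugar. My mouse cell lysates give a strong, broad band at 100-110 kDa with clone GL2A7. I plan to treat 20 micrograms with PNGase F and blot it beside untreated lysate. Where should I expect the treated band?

A western shows a shift only if the antibody still binds, and GL2A7 should be expected to give a blank lane after PNGase F. Obtain an antibody validated on deglycosylated mouse LAMP-2, perhaps one against your isoform's cytoplasmic tail, and look around 40-50 kDa. Load the digest beside an identically handled, enzyme-free sample on duplicate blots, probing one with each antibody. Evidence for the loss is limited and varies between labs, so this checks it in your hands. A product seen only by the new antibody confirms that GL2A7 stopped recognizing it.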